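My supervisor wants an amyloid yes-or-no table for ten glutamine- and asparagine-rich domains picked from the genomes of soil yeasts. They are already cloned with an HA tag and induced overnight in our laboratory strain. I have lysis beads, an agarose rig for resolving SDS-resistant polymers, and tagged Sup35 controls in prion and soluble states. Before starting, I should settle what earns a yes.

The natural first move is to look for a smear in unheated SDS and then confirm that boiling turns it into monomer. That describes familiar prions, but it could make me reject the sturdiest of these ten. An unfamiliar amyloid may partly survive the boil, or may migrate only once boiled, perhaps because heat fragments oversized assemblies. The explanation is unproven and the frequency unknown, so I must look at each domain both ways.

I will clear at 1,600 g for 10 minutes, add buffer to 1% SDS and 50 mM DTT, and divide each sample. One half gets seven minutes at room temperature and the other seven in boiling water. They go side by side on 1.8% agarose with 0.1% SDS, and I will transfer the wells too.

A smear in either half earns a provisional yes, even when its partner is blank. My prion control must collapse when boiled. Monomer alone in both means none detected, while two empty lanes mean troubleshooting. I will follow up positives in cells with thioflavin T and hexanediol.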